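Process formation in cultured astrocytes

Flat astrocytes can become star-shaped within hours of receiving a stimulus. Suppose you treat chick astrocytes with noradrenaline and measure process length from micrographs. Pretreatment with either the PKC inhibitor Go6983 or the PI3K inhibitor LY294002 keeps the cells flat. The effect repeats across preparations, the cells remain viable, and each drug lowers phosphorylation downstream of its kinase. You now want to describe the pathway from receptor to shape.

Two effective inhibitors need not mean two required kinases. Go6983 and LY294002 both reportedly affect L-type calcium channels, so a single unintended action could explain both results. That action would repeat reliably, could leave cells healthy, and would occur alongside real kinase inhibition. None of the controls described can reveal it.

Begin by listing each drug's known off-targets at the concentration used and marking any overlap. The channel explanation applies only if your cultures have functional L-type channels.

Next comes the most informative step, which is to pair each drug with a chemically unrelated inhibitor. For PI3K, use wortmannin at up to 1 µM. For PKC, choose one covering the relevant isoforms. Verify inhibition throughout the assay, replenishing wortmannin because it decays in medium and checking phospho-Akt. If cultures are limited, study fewer pathways and keep the pairs.

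In the same experiment, block the channel with nifedipine and, separately, diltiazem. Titrate every drug with and without noradrenaline. Be suspicious if keeping cells flat takes much more drug than inhibiting the kinase.

Apply activators alone, including PMA for PKC and forskolin or 8-bromo-cAMP for the canonical cAMP route. These test sufficiency rather than necessity, and PMA misses atypical PKCs. Score another output, such as gene induction, separately. If it survives a treatment that prevents process growth, receptor signalling is probably intact and the pathway may branch.

Call a kinase required only when independent perturbations agree. If the second inhibitor suppresses the kinase but processes still form, the first hit was probably off-target. A lone inhibitor establishes only sensitivity to that drug.

Finally, test the channel just as strictly, since its blockers have other targets at high doses. Its role stays provisional until you knock it down and measure whether the kinase inhibitors reduce calcium entry.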